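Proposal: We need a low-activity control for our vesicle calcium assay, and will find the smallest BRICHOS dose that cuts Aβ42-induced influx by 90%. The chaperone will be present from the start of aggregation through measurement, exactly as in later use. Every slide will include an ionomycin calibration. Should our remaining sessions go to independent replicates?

Review: Uneven dye loading would be the standard complaint, but the ionomycin calibration covers it. You are comparing responses with and without one blocker, which can merge two effects under one name. Capsaicin, for instance, overstates the role of sensory nerves in vessel dilation because it also curbs nitric oxide production. BRICHOS similarly neutralises mainly primary oligomers besides blocking secondary nucleation, so a claim about origins would need timing, seeding and another inhibitor.

However, the error arises only when the loss is assigned to a pathway. You want a quiet sample, and prevented and neutralised oligomers serve equally well. Spend the sessions repeating the dose series with independent peptide preparations, and choose the lowest dose that consistently meets your threshold.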